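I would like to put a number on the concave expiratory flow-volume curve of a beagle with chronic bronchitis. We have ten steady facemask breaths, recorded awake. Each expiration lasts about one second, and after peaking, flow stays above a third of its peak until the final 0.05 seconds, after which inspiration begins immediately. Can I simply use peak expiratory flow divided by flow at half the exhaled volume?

A loop spreads flow out according to the air moved, so slow phases take up little width. That causes trouble when a dog empties quickly and then trickles for most of expiration, as can happen in severe bronchial collapse. Such breaths need measuring against time.

Your beagle maintains substantial flow through all but the last twentieth of expiration, so there is no long tail for the loop to hide. Go ahead and calculate your ratio for each breath, then report the median. It describes the scooping, though it does not establish the cause.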